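A plant biologist would naturally assume that mopping up hydrogen peroxide leaves superoxide, its precursor, alone. However, Arabidopsis buds given several days of the scavenger potassium iodide develop petals with more superoxide signal, and nobody knows how. A change in cell shape might come from either oxidant.

The point applies to any instrument in this facility: a reagent chosen to do one thing may do another that shows up in the same result.

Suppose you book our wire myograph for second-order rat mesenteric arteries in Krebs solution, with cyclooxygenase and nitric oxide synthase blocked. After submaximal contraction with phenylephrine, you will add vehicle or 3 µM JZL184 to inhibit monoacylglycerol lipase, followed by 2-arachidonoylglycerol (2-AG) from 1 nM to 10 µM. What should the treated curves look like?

This design labels the whole difference between two groups as one enzyme's doing, and so it can't separate the intended action from an extra one. JZL184 stands where iodide did, lipase inhibition matches peroxide removal, and a fall in tone matches the rise in superoxide. Your curves may show impressive relaxation that is partly the inhibitor's own, leading you to overrate the lipase. Alternatively, too little contraction may survive for a usable curve.

We can't say how large the effect will be, because it is thinly documented and unexplained. It is reported in these arteries above 300 nM JZL184, and above 30 nM for the alternative inhibitor MAFP, so treat those as ceilings. Both enhance 2-AG relaxation at those concentrations after 40 minutes. Please dilute your JZL184 tenfold and allow that incubation. Spend your first session comparing inhibitor alone with vehicle in contracted segments for the time a complete curve requires, and step the concentration down if the treated segments lose more tone.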